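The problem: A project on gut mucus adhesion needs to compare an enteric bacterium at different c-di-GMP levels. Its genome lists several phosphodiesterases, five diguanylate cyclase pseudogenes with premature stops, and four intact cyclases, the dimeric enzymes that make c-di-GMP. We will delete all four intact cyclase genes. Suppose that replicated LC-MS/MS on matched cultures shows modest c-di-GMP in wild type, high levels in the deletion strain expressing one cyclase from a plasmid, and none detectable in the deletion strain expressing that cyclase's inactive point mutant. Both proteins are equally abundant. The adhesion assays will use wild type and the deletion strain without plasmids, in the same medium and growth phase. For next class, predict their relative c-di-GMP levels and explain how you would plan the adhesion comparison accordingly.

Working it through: It is tempting to write down zero for the deletion strain, but let's trace where that zero came from. It was measured in cells lacking four cyclases and also making an inactive cyclase. The adhesion assay uses cells without that protein, so the inference holds only if the protein does nothing.

Could the zero be a technical failure? Replication and detection in wild type argue against that, and equal abundance rules out a missing mutant protein. Could the mutant hide c-di-GMP by binding it? Denaturing extraction should release bound nucleotide, so I would drop that too.

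Could it be shutting down another source? Cyclases work as dimers, with each partner supplying one GTP, so an abundant dead subunit can spoil an active partner. That seems irrelevant with all four intact genes gone, until we remember the five pseudogenes. A premature stop need not eliminate a catalytic domain. From general knowledge, that domain usually lies near the C terminus, where an internal translation start or readthrough could still produce it, perhaps without its normal regulatory region. The plasmid's mutant protein might pair with such products and silence them, though results differ between labs on both the leftover activity and the silencing.

So the same three measurements fit a deletion strain that makes nothing and one that makes plenty until the dead enzyme is added. The high level with the active cyclase cannot distinguish them. Nor must the remaining level be below wild type, since removing the intact proteins could free those fragments from less productive partnerships or change phosphodiesterase activity.

My bet is that the plasmid-free deletion strain retains detectable c-di-GMP, possibly as much as wild type or more. I hold that loosely, because it requires both functional fragments and mixed dimers. I am much surer that the existing data do not establish which strain is lower.

For class, then, I would propose measuring c-di-GMP in the two plasmid-free strains, using portions of the cultures prepared for adhesion. We assign high and low only from that result, and if the levels match, the pair cannot test how overall c-di-GMP affects mucus binding.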